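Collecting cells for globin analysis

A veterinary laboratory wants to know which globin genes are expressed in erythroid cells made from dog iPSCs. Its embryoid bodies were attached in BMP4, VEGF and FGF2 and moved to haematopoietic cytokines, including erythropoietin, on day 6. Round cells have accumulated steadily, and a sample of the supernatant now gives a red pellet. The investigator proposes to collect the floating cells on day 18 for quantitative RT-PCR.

Late collection causes trouble in this system when the target is the CD34+CD45+ progenitor. That population is most evident around days 6–7 and can be gone by day 9, even as floating cells multiply. Here the target is the erythroid cell itself, which dominates the later supernatant. The proposed day 18 harvest is therefore appropriate.

Collect the medium, rinse each well gently, and combine the rinse with it. Pellet the cells at about 300 × g for five minutes, wash them, and count viable cells. Reserve a little for a stained cytospin to confirm erythroid morphology. Extract RNA from the remainder, treat it with DNase, and prepare cDNA alongside a control without reverse transcriptase.

Use primers validated for the canine globin genes, since closely related transcripts can cross-amplify. Normalise to stable reference genes and repeat with independent differentiations. Embryonic and fetal-type globin expression would be consistent with predominantly primitive haematopoiesis, although it would not prove that origin on its own. Report the collection day with the results.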